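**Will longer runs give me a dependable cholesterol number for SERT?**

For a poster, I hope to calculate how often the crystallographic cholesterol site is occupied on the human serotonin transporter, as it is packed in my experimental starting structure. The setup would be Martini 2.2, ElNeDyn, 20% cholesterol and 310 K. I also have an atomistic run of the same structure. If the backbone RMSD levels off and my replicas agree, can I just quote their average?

**Best answer**

Most people would extend the runs until the average settles, but replicas can agree while sharing the same altered side chain. In monoamine transporters under Martini 2.2 with ElNeDyn alone, a core-facing tyrosine turns out into the membrane, and cholesterol binding at that site changes considerably. Backbone RMSD does not measure this.

Find your equivalent of human dopamine transporter Y274 by alignment, and restrain it inward during both equilibration and production. Start by trying a harmonic spring, V = ½k(x − x₀)², from its outermost bead to a core backbone bead it faces. Get x₀ by mapping your structure to beads. Set k near RT/σ², with σ the standard deviation of that distance in your atomistic run. Plot the distance afterward to verify that the ring stayed in, and tune only for that.

Held inward, these transporters have the site filled about half the time or more at 20% cholesterol, though how closely that matches a real membrane is uncertain. Run unrestrained replicas as well, and put both numbers on the poster.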